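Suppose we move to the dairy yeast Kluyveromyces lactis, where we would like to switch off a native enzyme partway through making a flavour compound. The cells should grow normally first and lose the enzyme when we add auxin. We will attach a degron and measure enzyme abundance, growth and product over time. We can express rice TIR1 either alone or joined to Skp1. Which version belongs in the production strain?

You may be drawn to the joined version, because it was meant to improve degradation. But consider what happens in Saccharomyces cerevisiae, with GFP tagged at its C terminus. There the fusion is slower, taking about three hours to deplete cytosolic GFP where TIR1 alone takes two. What it offers is an intact starting level, since TIR1 alone removes about 30% without auxin.

We have changed both the species and the protein, so we must find the ranking for ourselves. Build four strains: one untagged, one tagged without a receptor, and one tagged with each receptor. Measure enzyme, growth and product before induction. A difference between the first two comes from the tag, and further enzyme loss in the other two is leak. Then give every strain auxin and follow the enzyme down.

If tagging alone upsets the cells, try a different tag or terminus first. Otherwise, put plain TIR1 into production unless its leak spoils the growth phase. If it does, use the fusion, as long as it keeps the enzyme intact beforehand and removes it in time.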